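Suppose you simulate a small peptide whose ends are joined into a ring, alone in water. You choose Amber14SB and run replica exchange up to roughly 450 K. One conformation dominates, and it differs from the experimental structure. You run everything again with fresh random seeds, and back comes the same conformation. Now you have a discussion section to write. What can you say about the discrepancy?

Only the seeds changed, so every run faced identical barriers. Escaping a ring conformation can take two adjacent ψ angles turning at once, and your hottest replica may be too cold for that. You therefore cannot yet accuse the solvent. Extend the ladder until those angles cross back and forth, and see whether the conformation fades at 300 K. Then vary the sampler and the torsion parameters, one at a time. For a prediction, cluster the different protocols together, since they tend to share the right answer and make different mistakes.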